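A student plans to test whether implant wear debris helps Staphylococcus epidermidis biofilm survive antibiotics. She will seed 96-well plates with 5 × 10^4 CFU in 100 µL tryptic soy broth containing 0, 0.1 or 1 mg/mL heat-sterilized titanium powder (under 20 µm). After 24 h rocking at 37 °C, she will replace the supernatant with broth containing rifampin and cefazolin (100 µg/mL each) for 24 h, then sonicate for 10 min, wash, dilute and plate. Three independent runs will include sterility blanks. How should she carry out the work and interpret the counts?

She should proceed as planned, changing medium gently to retain settled particles and harvesting parallel wells just before adding antibiotics. With sterile blanks, a consistently smaller log reduction in CFU with titanium across the three runs means that debris helps biofilm survive. Higher final counts with an equal log reduction mean that more biofilm formed.

Could titanium itself suppress the bacteria and hide protection? That would require a toxic surface or dissolved metal, but titanium carries a nearly insoluble oxide layer that staphylococci readily colonize. Appreciable killing at 0.1 to 1 mg/mL in rich broth is therefore unlikely, and she can attribute the fall in counts to the antibiotics.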